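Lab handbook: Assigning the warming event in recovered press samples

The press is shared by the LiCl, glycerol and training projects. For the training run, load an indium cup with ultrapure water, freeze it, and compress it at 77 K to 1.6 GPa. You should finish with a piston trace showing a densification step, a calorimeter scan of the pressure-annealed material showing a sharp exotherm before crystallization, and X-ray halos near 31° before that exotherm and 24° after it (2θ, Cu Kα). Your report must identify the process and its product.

1. Confirm what went into the cup, because composition decides how much these data can establish. In a solute-dominated glass, a compression step, an exotherm and a large halo shift can all come from relaxation, since that glass becomes mobile near water's transformation temperature. Such samples need their glass transitions compared before and after the exotherm, with a diffraction cross-check. This cup held only water, so there is no solute to cause the imitation, and the usual assignment applies.

2. Inspect both diffraction patterns for sharp ice reflections. Broad halos without appreciable ice peaks show that the sample amorphized and survived transfer. Allow for reflections from any leftover indium.

3. Record the halo positions. The move to a lower angle is the expected signature of water's dense amorphous form opening into its low-density network.

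4. Measure the onset and area of the first exotherm, keeping it separate from the later crystallization peak. State the heating rate and annealing history, because both affect the onset.

5. Assign the piston step to pressure-induced amorphization, since the starting material was crystalline ice.

6. Report the warming event as the polyamorphic transition from high-density to low-density amorphous ice. This is well established for pure water, so you need no concentration series, extra rescans or heating-rate study.

7. Compare your onset and halo positions with earlier water runs on the same instruments, which helps catch calibration or handling errors. Keep the conclusion to this sample. Labs have mixed results on how much solute water's behavior tolerates, so check that afresh if you later join a solution project.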